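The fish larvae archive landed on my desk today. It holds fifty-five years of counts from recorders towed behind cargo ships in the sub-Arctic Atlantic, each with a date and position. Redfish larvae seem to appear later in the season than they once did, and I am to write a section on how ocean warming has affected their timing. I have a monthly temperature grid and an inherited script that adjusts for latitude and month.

Before explaining a response to warming, I need to know whether these tows encountered any. Cargo routes change, and a westward shift into colder water would pass straight through the script's adjustments. Regional warming is only around 0.01–0.02°C per year, small enough for sampling to erase. In this province I should expect a flat or even falling temperature trend along the tows.

I will make two tables from the one grid. The first will contain the cells and months with tows, binned and weighted like my larval counts. The second will contain every cell and month, within a boundary that leaves out ice-covered and remote water. Each gets this fit:

temperature = month effect + a × centered latitude + b × year + error

Then I will compare the estimates of b and their intervals. Matching seasonal curves would not settle the matter.

The evidence behind my expectation is narrow, and route movement is only a plausible cause, so I will also plot tow longitude by year. If the slopes disagree, my section will describe larval timing at the sampled locations without crediting it to regional warming.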